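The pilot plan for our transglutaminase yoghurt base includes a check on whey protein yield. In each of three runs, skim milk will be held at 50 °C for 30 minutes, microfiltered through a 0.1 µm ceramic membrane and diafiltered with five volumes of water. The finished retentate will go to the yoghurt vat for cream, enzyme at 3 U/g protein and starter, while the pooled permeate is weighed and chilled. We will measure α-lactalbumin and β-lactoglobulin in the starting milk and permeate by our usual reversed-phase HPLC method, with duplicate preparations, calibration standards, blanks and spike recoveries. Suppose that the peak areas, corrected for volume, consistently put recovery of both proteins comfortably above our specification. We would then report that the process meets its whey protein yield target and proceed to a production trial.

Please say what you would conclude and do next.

The transglutaminase would be a concern if it could reach the material being assayed, since cross-linked whey proteins could shift or disappear from their HPLC peaks. Here, though, it enters only the finished retentate, after the permeate has been collected. Neither the starting milk nor the permeate meets the enzyme, cream or starter.

Heat damage also looks unlikely. Thirty minutes at 50 °C is too mild to denature either protein appreciably. Any aggregates left by earlier pasteurisation would tend to stay behind the membrane with the casein, so they would not add protein to the permeate.

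A falsely high result would matter more. Casein could pass the membrane and overlap a whey peak, but β-casein leaves the micelles mainly in the cold, and warm filtration should keep leakage small. An established reversed-phase method should also resolve it. Five volumes of diafiltration make the permeate dilute, so a small baseline error would be multiplied by a large volume. However, the blanks and standards address that risk, the spikes test for different responses in milk and permeate, and weighing the whole pool avoids relying on flow readings or spot samples. Any remaining error is unlikely to create a comfortable margin for both proteins in all three runs. High recovery is also what one would expect when proteins this small are washed so thoroughly through a 0.1 µm membrane.

Fouling over longer runs could lower transmission at full scale, but that is a question for the production trial and does not weaken the pilot result.

I would conclude that the process meets its whey protein yield target at pilot scale. Report the recoveries from the three runs and proceed to the production trial as planned.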